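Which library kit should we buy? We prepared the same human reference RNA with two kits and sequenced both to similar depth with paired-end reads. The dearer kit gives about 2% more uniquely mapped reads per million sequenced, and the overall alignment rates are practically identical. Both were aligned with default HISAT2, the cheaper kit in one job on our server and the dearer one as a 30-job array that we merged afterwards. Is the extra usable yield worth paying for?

You cannot credit the kit yet, because the job array alone could produce a gap that size. HISAT2 remembers splice sites from reads it has already processed. You might expect less junction evidence to increase ambiguity, but those sites seem mostly to offer additional places to align. Each array job misses some, so certain multimappers get reported as unique. Alignment rate hardly responds.

Realign the dearer kit's reads in one multithreaded job, matching the other kit's version and settings. For unique reads and secondary alignments, calculate 100 × (array − single job) / single job. A rise of a percent or two in unique reads, with around a tenth fewer secondary alignments, would fit a splitting effect. Check whether multimapped reads fell by about the number that unique reads gained, since that would indicate relabelling rather than extra yield.

Those sizes come from limited evidence and the explanation is unproven, so rely on your rerun. Then compare the two single-job results, and weigh only the advantage that remains against the price.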